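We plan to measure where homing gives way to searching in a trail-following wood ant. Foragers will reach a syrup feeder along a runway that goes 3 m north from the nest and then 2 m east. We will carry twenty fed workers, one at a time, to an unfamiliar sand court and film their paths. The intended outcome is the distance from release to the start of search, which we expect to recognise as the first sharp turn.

Film every worker past her second turn, and test the headings after the first turn before scoring any search. Displaced from a route with one right-angle bend and legs of 2–3 m, the harvester ant Veromessor pergandei turns early, roughly onto the inner leg's bearing, and scatters only after turning again. A first-turn cutoff discards that directed stretch. Wood ants may behave differently, so the analysis will check for it.

1. Measure both legs' lengths, widths and inbound bearings, here west and then south. Give each bearing a tolerance of ±arctan(half-width/length). Overlay the route on the court, with the feeder at the release point.

2. Allow five minutes per ant, extending this if she has not walked beyond a second turn.

3. Divide paths at turns greater than 60° that are held for at least 20 cm. Measure each segment's heading from its own start.

4. Run a Rayleigh test across ants for each segment, using Z = nr², where n is the number of ants and r is their mean resultant length. A small sample can hide a shared direction.

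5. For directed segments, compare the mean heading's 95% confidence interval with the bearings of both legs, the bend and the release point. Report its width, since a wide interval matches easily. Turning short of the overlaid bend will not count against retracing.

6. Calculate the bearing from each turning point to the overlaid nest as atan2(eastward offset, northward offset). Compare these bearings with the ants' headings in a paired circular test to separate retracing from direct homing.

7. Before claiming retracing in this species, displace about 15 nestmates each from a straight route and two routes with clearly different bends, all to the same court. Headings that track the inner leg support retracing, while a constant turn angle does not.

We will score a second segment that matches the route as reorientation, and one that scatters or heads back towards release as probable search.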